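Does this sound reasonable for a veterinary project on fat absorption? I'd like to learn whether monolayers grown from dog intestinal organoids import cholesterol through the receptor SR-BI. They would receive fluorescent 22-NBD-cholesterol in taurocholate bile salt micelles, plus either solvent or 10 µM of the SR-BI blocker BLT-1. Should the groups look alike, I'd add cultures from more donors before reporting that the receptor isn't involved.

Adding donors is the usual response, but it only helps if the tracer responds. In differentiated human Caco-2 cells given 5 mM taurocholate micelles, BLT-1 leaves NBD uptake untouched while reducing 21-methylpyrenyl-cholesterol uptake to under half. If dog cells behave similarly, you could wrongly dismiss SR-BI.

Pilot both probes at 5 µM, each with and without BLT-1. If only the pyrene probe falls, calculate replicates from its effect and variance, and confirm that SR-BI knockdown shrinks the effect. If NBD falls, check viability and repeat without SR-BI, considering NBD only if the drop needs the receptor. If neither falls, examine inhibitor activity, receptor expression and your micelles.

Laboratories don't all see the same thing with NBD, whose uptake can fall in mouse macrophages lacking SR-BI. Before using it as a passive control, challenge it with knockdown and the absorption inhibitor ezetimibe.

**Follow-up:** Is pyrene certain to work in dog cells?

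**Reply:** No, the Caco-2 response may not carry over. Radiolabelled cholesterol is an alternative comparison tracer. Spend your first cultures on the pilot, and choose the donor number afterwards.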